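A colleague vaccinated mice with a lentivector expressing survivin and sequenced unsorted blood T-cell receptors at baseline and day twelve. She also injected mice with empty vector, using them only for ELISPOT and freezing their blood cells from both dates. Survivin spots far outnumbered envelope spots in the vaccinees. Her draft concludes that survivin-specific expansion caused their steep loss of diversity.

The empty-vector blood is still in the freezer, unsequenced. Those mice may have lost just as much diversity, because envelope ELISPOT misses expansions against other components of the preparation. She should sequence both dates, equalize depth across all samples, and compare per-mouse log changes in exponential Shannon diversity between groups. Only a loss beyond the controls' supports her claim. She should also compare V/J usage and the total frequency of clones exceeding 1%, which limited evidence suggests are more discriminating. Meanwhile, she has shown a survivin response without establishing what narrowed the repertoire.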